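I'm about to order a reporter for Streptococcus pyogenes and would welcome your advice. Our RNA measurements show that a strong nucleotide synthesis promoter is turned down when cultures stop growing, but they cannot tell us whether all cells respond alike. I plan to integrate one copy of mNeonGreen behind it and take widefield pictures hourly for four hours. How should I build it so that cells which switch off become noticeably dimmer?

The usual choice is an ssrA degradation tag ending in ASV, but in S. pyogenes it leaves single-copy mNeonGreen so faint that you would have almost nothing to image. Fuse the reporter to the organism's own full tag ending in LDD instead. That variant is commonly assumed to escape degradation, yet in this host it preserves visibility while clearing around half the signal in three hours, which suits your window. This has not been tested widely, so confirm that growing cells outshine a promoterless control and dim when you block translation.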